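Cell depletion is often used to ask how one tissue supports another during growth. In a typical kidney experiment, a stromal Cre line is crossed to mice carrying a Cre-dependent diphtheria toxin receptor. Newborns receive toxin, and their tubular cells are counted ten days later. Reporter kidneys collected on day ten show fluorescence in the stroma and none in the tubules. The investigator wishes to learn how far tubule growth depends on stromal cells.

Such data arise from two separate events: receptor expression determines who is vulnerable at injection, while reporter expression determines who glows at collection. Although recombination is irreversible, fluorescence can fade, so dark tubules may still have been targets. Examine reporter kidneys on the injection day, and regard even weakly labeled tubular cells or precursors as possibly vulnerable. Then stain treated and control kidneys for cell death daily, because a delayed wave can pass before collection. Evidence for this comes from limited work in brain, so the timing in kidney must be measured.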